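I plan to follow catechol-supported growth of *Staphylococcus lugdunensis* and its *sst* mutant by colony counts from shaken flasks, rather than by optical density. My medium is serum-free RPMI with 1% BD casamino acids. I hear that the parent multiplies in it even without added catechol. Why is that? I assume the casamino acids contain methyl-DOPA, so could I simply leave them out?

The parent imports iron through Sst without added ligand, while the mutant often fails, and colony counts will reflect that too. Restoring *sst-1* or adding iron rescues the mutant. The carrier is unidentified. A casamino acid impurity resembling methyl-DOPA is plausible, but RPMI or the cells could supply it, so omission may not work. Add heat-inactivated horse serum instead, starting at 0.05%. Begin your time courses at the level where neither strain multiplies unaided, both multiply with excess iron, and 50 µM norepinephrine rescues only the parent.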